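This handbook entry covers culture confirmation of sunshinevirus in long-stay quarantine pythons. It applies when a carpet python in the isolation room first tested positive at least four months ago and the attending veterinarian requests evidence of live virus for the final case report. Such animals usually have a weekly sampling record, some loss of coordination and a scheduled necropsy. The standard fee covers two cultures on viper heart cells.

1. Rank the animal's serial oral-cloacal swabs by qPCR and culture the highest first, because shedding persists but fluctuates.
2. Before inoculation, vortex, clarify and filter the fluid (0.45 µm), and add antibacterials and antifungals to the medium, because swabs carry contaminants.
3. Culture pooled, homogenised, clarified liver and kidney second, because these organs often yield virus.
4. Reserve brain for histology, because it cultures poorly however convincing its lesions are.
5. Log the outcome for each specimen, because this order rests on sparse evidence and needs local checking.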